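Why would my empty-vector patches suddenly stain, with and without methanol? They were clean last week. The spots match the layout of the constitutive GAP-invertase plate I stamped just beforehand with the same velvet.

Almost certainly the velvet carried GAP-invertase cells onto your control plates. That explains the matching layout, and GAP needs no methanol, so both conditions stain. Transferred enzyme could contribute too.

1. Repeat from an untouched empty-vector master or the freezer stock. If the used velvet touched your master, treat that as contaminated too.
2. Use a fresh sterile velvet for each master, stamp negatives first, and wipe the block with ethanol between sets.
3. If you want confirmation, streak a stained patch and assay single colonies. A mix of positives and negatives shows live carryover.

Should fresh controls still stain, remake the reagents and check the sucrose for glucose contamination. Redo any other plates stamped with that velvet, and wash, autoclave and dry velvets before reuse.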